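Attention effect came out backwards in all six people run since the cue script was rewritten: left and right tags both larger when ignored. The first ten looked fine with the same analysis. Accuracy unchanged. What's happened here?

The rewrite has almost certainly swapped left and right somewhere, so your analysis labels attended as ignored. Both tags reversing in all six people, with normal accuracy, points to bookkeeping, and the data should be recoverable. There are three places to look, likeliest first.

1. The cue triggers or logged condition codes are swapped. People attended correctly, so just recode those six.
2. The cue and target side flipped together, for example through a sign change in a shared position variable. Accuracy survives because they still agree, and the same recoding fixes it.
3. The flicker frequencies changed sides. Correct the frequency mapping and reselect the contralateral electrodes.

The quickest check is to run a few trials of each script, noting where the cue points, where targets appear, which side flickers faster and which code is recorded.

If you can't reconstruct what was run, use the EEG. Each tag should generally be strongest opposite its stimulus, so topographies mirrored relative to the first ten indicate swapped frequencies. Posterior alpha should fall opposite the attended side, so reversed alpha lateralisation indicates swapped cue labels.

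Relabel only once you have that independent evidence, leave the raw files untouched, and document the correction. If nothing confirms a swap, report the batches separately, and go back to the old script for the next participant.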